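Dear colleague,

A peptide chemist would naturally assume that triethylamine just adjusts pH. Yet even a fresh bottle can carry aldehyde, which attaches to the peptide and produces heavier forms in the mass spectrum. Any step regarded as housekeeping may be changing a susceptible sample before it is identified.

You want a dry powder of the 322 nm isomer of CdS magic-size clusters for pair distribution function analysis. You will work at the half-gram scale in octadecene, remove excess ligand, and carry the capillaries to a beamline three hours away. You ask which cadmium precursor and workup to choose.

Your housekeeping is the purification and the journey, and what they create could be read as cluster structure. With the familiar oleate ligand, purification can turn some clusters into ordinary quantum dots, exaggerating size and order. Here the cause is unknown, so there is no identified contaminant to scavenge.

Make your precursor with phenylacetic acid, whose clusters come through purification better. Other labs' experience is uneven, so rehearse on an aliquot, trying an aprotic antisolvent because alcohols can favour the 311 nm isomer. Each wash should leave the peak in place, without new long-wavelength absorption. Temperature alone can also switch your powder to 311 nm, even at 15 °C. Dry it quickly, carry and measure it at a temperature you have tested, and take one more absorption spectrum after scattering.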